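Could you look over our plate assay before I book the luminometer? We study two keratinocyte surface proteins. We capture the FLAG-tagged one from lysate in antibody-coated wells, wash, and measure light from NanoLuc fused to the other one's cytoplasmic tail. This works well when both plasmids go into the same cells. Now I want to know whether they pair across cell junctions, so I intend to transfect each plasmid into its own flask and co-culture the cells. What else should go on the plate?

Above all, add a co-culture whose FLAG cells also express an HA-tagged, nonluminescent partner. Your bait may capture a neighbour's partner only when it has a copy in its own membrane, as it would in keratinocytes. Your planned wells could therefore stay dark despite a real junctional complex. Keep the NanoLuc plasmid out of the bait cells, so that light identifies the neighbour's copy.

Check the host for endogenous partner. Then pair NanoLuc cells with bait-only cells, with bait plus HA-partner cells, and with HA-partner cells as a bait-free blank. Also pair bait plus HA-partner cells with empty-vector cells. Match expression, mix a day after transfection, and harvest two days later. Finally, pool separately prepared lysates of the double transfectants and the NanoLuc cells.

Measure all three proteins in inputs and captured material, and divide light by captured bait. A positive must exceed the empty-vector and pooled samples, with the blank at background. Light only when HA-partner is present supports the requirement, although that copy might simply be a bridge. There is little evidence on how common this is, so keep both arrangements on the plate.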